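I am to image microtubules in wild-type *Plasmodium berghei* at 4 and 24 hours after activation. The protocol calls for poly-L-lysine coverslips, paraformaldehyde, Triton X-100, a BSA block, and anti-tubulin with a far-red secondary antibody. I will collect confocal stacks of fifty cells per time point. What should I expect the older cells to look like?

I am comparing an internal structure across stages using a label applied from outside. If one stage is harder to enter, it will look falsely empty. That can happen with Tubulin Tracker Deep Red, which labels unfixed zygotes but may leave intact ookinetes dark. Labs disagree about it, so with that method I would check whether 250 µg/mL lysophosphatidylcholine for 2 minutes, then a wash, brought up signal in some cells.

But exclusion needs an intact barrier, and my cells will be fixed and detergent-extracted before they meet any antibody. Ookinete microtubules are routinely seen this way.

I will follow the protocol with no added treatment, and expect elongated 24-hour cells with tubulin staining along their periphery.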